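Dear colleague,

Some sequencing libraries meant to capture the starts of RNAs contain stretches of the researcher's own primer. Possibly the copying enzyme runs to the primer's free end and jumps onto another oligo, as it should do only at the end of an RNA. The byproducts then pass for real tags.

In oxygenase assays, the troublemaker is iron added to help the enzyme. Probably by splitting an oxygen–oxygen bond, it can replace a peroxide product with a rearranged one. In both cases, a necessary piece of chemistry seems to reach further than intended. Now to your project.

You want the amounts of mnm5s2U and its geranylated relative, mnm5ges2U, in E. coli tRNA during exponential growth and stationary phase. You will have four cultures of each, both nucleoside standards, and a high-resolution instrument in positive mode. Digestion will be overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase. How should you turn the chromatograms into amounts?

Between your RNA and your detector stands a catalytic step acting on unusual residues, and such steps can create species that the sample never contained. Your enzymes stand where the copying enzyme and iron stood, and your uridines are the vulnerable material. Counting only the expected peaks could understate both modifications.

No analogy would tell you the mass, but this digestion can release each as a product 154 Da heavier, of unknown structure. A primer can be capped and iron omitted, whereas you need your enzymes, so count what they make.

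For mnm5s2U, extract m/z 304.096, about 458.1, and the dinucleotide at 610.121. For mnm5ges2U, use 440.221, about 594.2, and 746.247. Search the whole run, allowing ±0.2 for the heavier products, even if the dinucleotides are tiny. Verify them by isotopes, base fragments and an enzyme-only blank. Your standards calibrate only the free forms, so label any sum that assumes equal responses as semiquantitative.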